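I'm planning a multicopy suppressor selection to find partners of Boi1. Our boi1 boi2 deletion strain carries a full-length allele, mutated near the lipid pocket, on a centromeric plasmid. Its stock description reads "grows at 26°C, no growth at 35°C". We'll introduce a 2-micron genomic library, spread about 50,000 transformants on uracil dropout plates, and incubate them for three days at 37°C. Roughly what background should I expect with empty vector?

Any estimate would mean carrying a phenotype from one condition over to a more severe one. That is risky when the condition changes the cell's supply of something the defective protein uses. Beyond a certain point, the added supply may outweigh the added damage, and the phenotype fades.

For you, the supply in question is PI(4,5)P2, which rises with heat and might compensate for the altered pocket. If it does, cells will need no suppressor to grow. You could get colonies from most transformants, empty vector included, and spend weeks sequencing irrelevant inserts.

So don't count on clean plates. Some Boi1 alleles of this kind fail at 35°C yet grow fairly well at 37°C. The lipid's role is unproven, and your allele may differ, but failure at one temperature doesn't guarantee failure above it.

Before using the library, spot the empty-vector strain and a wild-type control on your dropout medium at 26, 30, 35 and 37°C. Verify the incubators, as two degrees can reverse the outcome. Read the plates at two days and again at three, and repeat the test if growth returns at the top. Run the primary selection where the mutant does worst, most likely 35°C, with empty-vector plates on the same shelf.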